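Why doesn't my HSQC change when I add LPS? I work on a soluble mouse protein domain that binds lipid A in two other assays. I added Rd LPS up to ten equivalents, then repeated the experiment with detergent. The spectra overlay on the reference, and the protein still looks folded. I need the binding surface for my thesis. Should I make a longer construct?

Try smooth LPS before recloning. Rd is a rough form, and poor dispersal can hide binding even in detergent. The O-antigen on smooth LPS helps disperse it, although your domain only needs lipid A. Add 0.1 mg/mL without detergent, then work towards 0.8 mg/mL, looking for small shifts that don't saturate. Check intensities against your reference at every step, because entire domains can disappear at 0.2–0.5 mg/mL, probably through micelle binding, which won't pinpoint a surface. The mapping evidence is limited to E. coli transport proteins, so test one sample first.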